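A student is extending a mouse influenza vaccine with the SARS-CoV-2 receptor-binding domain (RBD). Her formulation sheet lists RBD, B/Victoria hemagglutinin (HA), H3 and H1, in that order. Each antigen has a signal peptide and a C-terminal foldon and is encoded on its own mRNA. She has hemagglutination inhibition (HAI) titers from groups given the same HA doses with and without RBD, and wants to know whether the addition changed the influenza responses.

Each antigen has its own mRNA, so nothing is fused ahead of B HA.

When does antigen order matter? It matters within a fusion chain, where a domain preceding B HA can reduce HAI against B and sometimes its neighbor, despite foldons and long linkers.

Should she move B to the front? No, because B already starts its own protein, and the sheet's order has no biological meaning.

How should she compare the groups? She should report each strain's usual geometric mean titer ratio, with RBD over without, and its confidence interval.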